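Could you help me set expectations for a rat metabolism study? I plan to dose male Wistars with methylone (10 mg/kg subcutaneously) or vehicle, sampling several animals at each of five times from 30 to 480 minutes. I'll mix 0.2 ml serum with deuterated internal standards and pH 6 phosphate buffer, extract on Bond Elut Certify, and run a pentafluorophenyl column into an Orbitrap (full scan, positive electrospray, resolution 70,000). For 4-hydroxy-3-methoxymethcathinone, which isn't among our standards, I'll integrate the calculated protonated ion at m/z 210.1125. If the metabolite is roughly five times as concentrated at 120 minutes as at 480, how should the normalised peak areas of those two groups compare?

The normalised areas should average roughly five times higher at 120 minutes than at 480, with some scatter between animals.

Within the linear range, peak area is proportional to concentration. Without an authentic standard you won't know the metabolite's recovery or response relative to the deuterated compound, but those factors should be similar at both times and cancel in the ratio. You can therefore report a relative time course, though not absolute concentrations.

A serum component or cartridge contaminant under the peak would add to both groups and compress the ratio. To do so, it would have to survive mixed-mode extraction, coelute on the pentafluorophenyl column and lie within roughly 0.003 of m/z 210.1125, in amounts rivalling a major metabolite of a 10 mg/kg dose. That is unlikely, and your identically extracted vehicle sera would show it directly. Extract the ion with a window of about 5 ppm, integrate the dose-related peak at the same retention time throughout, and expect the 480-minute mean to be about 20% of the 120-minute mean.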